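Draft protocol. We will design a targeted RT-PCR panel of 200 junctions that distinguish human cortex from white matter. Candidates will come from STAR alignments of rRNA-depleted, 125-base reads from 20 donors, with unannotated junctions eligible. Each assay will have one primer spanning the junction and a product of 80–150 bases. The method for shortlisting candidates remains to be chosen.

Comments. This commits reagents to joins known only from a best-scoring match. Where the reference nearly repeats itself, a broken match across two copies can outscore a continuous match with one wrong letter, and it will win again whenever that letter recurs.

For STAR, the wrong letter may be an edited base or a polymorphism in an intronic repeat. Depleted brain libraries carry five to eight times the poly(A) share of suspect spliced alignments. Tissues that differ in repeat RNA could therefore supply attractive false markers, whose primers would fail or amplify unspliced repeats. These junctions can clear motif, overhang and recurrence thresholds, so screen their sequences before ranking, using EASTR on each sample:

1. Align the 100-base windows centered on the two splice sites, and keep junctions whose windows don't align.
2. For the rest, count genomic hits for the central 30 bases of each aligned segment, and for a hybrid of 15 exonic bases from each side.
3. Where similarity spans both splice sites in register, flag the junction if both segments map repeatedly or the hybrid maps contiguously. Leave other cases to EASTR's stricter rules, which spare likely duplicated exons.
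4. Remove the flagged alignments, recount each tissue, and design primers from the survivors.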